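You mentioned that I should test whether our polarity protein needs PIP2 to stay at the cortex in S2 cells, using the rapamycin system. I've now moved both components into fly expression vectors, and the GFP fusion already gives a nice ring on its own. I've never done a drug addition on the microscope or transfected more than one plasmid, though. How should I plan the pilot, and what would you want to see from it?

Use the pilot to show that you can deplete PIP2, with PLCδ1 PH-GFP standing in for your protein.

1. Mix anchor, red-tagged FKBP-phosphatase and GFP plasmid at 2:1:1 before adding reagent, keeping your usual total DNA. Prepare separate wells for PH-GFP, your protein, and your protein with dead phosphatase. Include your protein alone and with just the anchor, topped up with empty vector.
2. Image after two or three days, inducing overnight with 0.5 mM copper sulfate if you used metallothionein promoters.
3. Settle cells on concanavalin A coated glass for 30 to 60 minutes in 1 ml medium. Choose moderate expressers with both colours and focus where the ring is sharp.
4. Image every 10 seconds. After a minute, gently add 1 ml of 2 µM rapamycin in medium (1 µM final) and record for ten minutes.

Practise first with matched DMSO, lid off and without touching the dish, which also gives you a vehicle control. Use a fresh dish each time, because recruitment is effectively irreversible.

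I'd want phosphatase recruitment and PH-GFP release within a few minutes in most of ten or so cells. If recruitment fails, increase the anchor. I'd also want similar unnormalized starting ring-to-cytoplasm ratios with and without anchor. It might itself weaken your ring, which the dead control would miss. If so, try less or another tether.

Once that works, loss of your ring only with active enzyme supports a PIP2 requirement. If it stays, try pseudojanin, since PI4P may also hold it there, then a constitutive 5-phosphatase without the anchor.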